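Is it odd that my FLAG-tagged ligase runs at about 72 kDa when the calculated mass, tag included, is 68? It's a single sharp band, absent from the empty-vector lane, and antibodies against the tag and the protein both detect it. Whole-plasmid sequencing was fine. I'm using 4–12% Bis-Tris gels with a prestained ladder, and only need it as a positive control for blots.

No, that is normal, and you can use it as your positive control. A 4 kDa difference is only about 6%, well within the usual error of SDS-PAGE sizing. Prestained markers give approximate sizes that shift with the gel and running buffer, and the acidic FLAG tag can slow migration slightly. Detection by both antibodies, a clean empty-vector lane and correct sequencing establish the band's identity, so no further checks are needed.

Record it as "calculated 68 kDa, runs at about 72 kDa", and read your ladder using the manufacturer's Bis-Tris chart for MOPS or MES, whichever you use. Freeze single-use aliquots in sample buffer so that the control stays consistent, and expect the untagged endogenous ligase to run slightly below it.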